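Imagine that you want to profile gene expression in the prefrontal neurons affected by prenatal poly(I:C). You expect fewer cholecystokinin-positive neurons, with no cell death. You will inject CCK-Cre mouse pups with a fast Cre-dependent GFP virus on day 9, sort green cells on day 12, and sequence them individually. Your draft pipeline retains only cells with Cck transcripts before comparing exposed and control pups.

Question 1. What would the pipeline miss?

It would discard affected neurons that lack detectable Cck yet contain Cre and can turn green. My own hunch is that their Cre protein outlives its transcript.

Question 2. How should you check access before sequencing?

Stain about three pups per group on day 9 for Cre, paired separately with cholecystokinin peptide and transcript. Look for steady Cre totals with a larger marker-negative share after exposure.

Question 3. If that holds, what follows?

Pilot the virus, measure leak in Cre-negative pups, and remove the Cck filter from both groups.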